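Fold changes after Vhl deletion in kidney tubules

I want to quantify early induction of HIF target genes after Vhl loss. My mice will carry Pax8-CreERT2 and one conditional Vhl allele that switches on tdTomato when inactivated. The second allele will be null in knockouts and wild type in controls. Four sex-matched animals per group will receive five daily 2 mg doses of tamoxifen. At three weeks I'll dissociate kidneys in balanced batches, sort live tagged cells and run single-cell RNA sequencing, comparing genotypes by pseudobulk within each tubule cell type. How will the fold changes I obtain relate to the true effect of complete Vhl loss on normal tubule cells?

Recombination leaves tagged knockout cells with no functional Vhl and tagged controls with one copy. Could losing that copy shift the baseline? One allele generally supplies enough VHL to keep HIF-α degradation efficient, which is why strong HIF activation requires a second hit. Any slight induction in controls would shrink your fold changes only a little. Both groups also share tdTomato, tamoxifen, Cre activity and sorting, so those effects largely cancel.

Your fold changes should therefore closely approximate the effect of complete Vhl loss on normal tubule cells at three weeks. Expect clear induction of HIF targets such as Egln3, Slc2a1 and Ldha, with magnitudes varying by cell type.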